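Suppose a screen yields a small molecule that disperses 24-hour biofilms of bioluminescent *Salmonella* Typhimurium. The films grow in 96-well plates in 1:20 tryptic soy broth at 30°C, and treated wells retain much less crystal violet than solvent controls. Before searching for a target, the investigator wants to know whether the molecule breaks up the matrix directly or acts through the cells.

Begin by measuring how much inhibitor it takes to silence the attached population. Sodium azide suppresses metabolism reversibly, but under these conditions expect to need about 6% (w/v) for 2 hours. Familiar preservative concentrations are at least thirty times lower. They can leave cells able to respond, making a molecule that needs metabolism appear to work without it.

Prepare a series spanning 0.5–10% in the assay broth. For 6%, make 0.60 g up to 10 mL. This is a potentially lethal quantity and must be weighed in a fume hood. Exchange the medium over established biofilms for these solutions, include azide-free wells, and follow luminescence at 15-minute intervals, preferably overnight. Select the smallest dose and briefest exposure that give background readings for the full assay period.

Pretreat fresh biofilms accordingly and divide them into four groups. Two receive molecule or solvent in full-strength azide, which prevents recovery. Two receive molecule or solvent in plain broth, which permits it. Incubate for 2 and 4 hours, checking on a duplicate plate that suppression holds in the presence of the molecule.

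Wash thoroughly, because azide releases toxic hydrazoic acid on acidification, and stain with crystal violet. After blank subtraction, calculate:

Percent remaining = 100 × treated absorbance / matched solvent absorbance.

Verify that azide alone has left the biomass intact. The decisive control is recovery: dispersal that is blocked by azide and reappears on its removal supports a requirement for active cells. Dispersal during confirmed suppression suggests a metabolism-independent action. If neither occurs, check viability and test the molecule on biofilms that have never met azide.

The suggested dose rests on little evidence, so recalibrate whenever strain, medium, surface or biofilm age changes. Include 5.4% sodium chloride to match the salt load of 6% azide, and take viable counts. Darkness only indirectly reflects ATP, and chemical arrest may differ from natural dormancy.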